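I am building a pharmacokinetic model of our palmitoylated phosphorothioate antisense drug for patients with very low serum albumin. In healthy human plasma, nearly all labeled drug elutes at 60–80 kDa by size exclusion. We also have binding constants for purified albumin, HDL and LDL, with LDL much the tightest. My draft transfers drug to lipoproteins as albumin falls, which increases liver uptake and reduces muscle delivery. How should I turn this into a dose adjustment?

Hold off on the adjustment until your model includes proteins that bind the phosphorothioate backbone. With only three carriers listed, it forces the transfer you predict. Your peak may also contain histidine-rich glycoprotein (HRG), a scarce but tight binder that could keep drug at 60–80 kDa as albumin falls.

First, add HRG and transferrin to your binding panel, testing the drug with and without palmitate. Measure carrier concentrations in patient plasma. For each carrier, compute w = C/Kd from its molar site concentration, then estimate its share as w/(1 + Σw). The free fraction is 1/(1 + Σw). LDL's affinity counts for little if its sites are few.

These expressions assume trace drug. Scarce carriers may saturate at therapeutic levels, so profile and titrate patient plasma across your clinical range. Support for HRG is still slight, so test it by depletion and add-back.

Finally, do not infer muscle potency from albumin alone. Activity can survive its loss while still depending on transport pathways such as caveolin-1, which need separate testing.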